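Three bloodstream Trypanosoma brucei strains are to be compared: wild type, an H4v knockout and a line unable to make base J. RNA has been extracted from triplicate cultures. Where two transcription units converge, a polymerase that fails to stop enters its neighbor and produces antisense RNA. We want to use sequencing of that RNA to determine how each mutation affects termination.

Let baseline antisense be B, of which a fraction f rises k-fold. Mutant signal is (1 − f)B + kfB, giving a ratio of 1 + f(k − 1).

Suppose f = 0.5 and k = 7 after poly(A) selection, making the ratio 4. Depleting rRNA recovers 10–100 times more baseline antisense. Diluting f fiftyfold leaves 1.06, regardless of depth, which probably explains why depletion misses J-dependent peaks.

Conversely, selection cannot report RNA it discards, and the broad H4v-dependent rise shows mainly after depletion. Therefore, make both stranded libraries from every sample and compute mutant over wild type within each, using reads per million mapped reads.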